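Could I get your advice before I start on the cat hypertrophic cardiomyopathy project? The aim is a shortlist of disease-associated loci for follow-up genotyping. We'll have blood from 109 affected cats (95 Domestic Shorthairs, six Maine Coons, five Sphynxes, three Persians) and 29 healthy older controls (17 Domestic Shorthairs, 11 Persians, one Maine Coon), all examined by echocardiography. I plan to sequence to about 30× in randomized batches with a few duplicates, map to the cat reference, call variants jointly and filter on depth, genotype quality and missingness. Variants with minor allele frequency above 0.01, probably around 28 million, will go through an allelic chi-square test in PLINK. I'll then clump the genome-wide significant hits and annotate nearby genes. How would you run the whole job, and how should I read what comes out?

If I picture this shortlist failing at follow-up despite clean sequencing and concordant duplicates, I arrive at the comparison itself. Persians make up 38% of the controls but under 3% of the cases, and an allelic chi-square test makes no adjustment for ancestry. Accurate genotypes will simply measure that imbalance accurately.

Is it large enough to matter? An allele fixed in Persians and absent elsewhere would appear on 22 of 58 control chromosomes and 6 of 218 case chromosomes. That gives a chi-square near 62 and a P value below 10^-14, with no connection to disease. Less extreme breed differences will inflate results across the genome, and clumping will turn them into many apparently independent loci with plausible genes nearby.

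I also worry about how little information remains once breed is handled. The Sphynxes have no controls, the Maine Coons have one, and the main comparison is 95 against 17 Domestic Shorthairs. That can detect only very large effects, while a 1% frequency cutoff admits variants seen just three times, where chi-square is unreliable.

I would keep your sequencing, joint calling and quality filters, then examine kinship and principal components using linkage-pruned variants. My primary analysis would use Domestic Shorthairs alone, with frequency above roughly 5–10% and Firth logistic regression including one or two components, after removing close relatives. A mixed model across all cats would be a secondary check. I would inspect QQ plots before clumping, and separately examine coding variants in known genes such as MYBPC3 and MYH7. Additional older, echo-normal Domestic Shorthairs would be the best use of extra money.

As planned, I expect many significant hits that mostly distinguish Persians from other cats. After correction I expect few or none, and I would treat the strongest remaining signals as exploratory candidates for an independent, breed-matched cohort.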